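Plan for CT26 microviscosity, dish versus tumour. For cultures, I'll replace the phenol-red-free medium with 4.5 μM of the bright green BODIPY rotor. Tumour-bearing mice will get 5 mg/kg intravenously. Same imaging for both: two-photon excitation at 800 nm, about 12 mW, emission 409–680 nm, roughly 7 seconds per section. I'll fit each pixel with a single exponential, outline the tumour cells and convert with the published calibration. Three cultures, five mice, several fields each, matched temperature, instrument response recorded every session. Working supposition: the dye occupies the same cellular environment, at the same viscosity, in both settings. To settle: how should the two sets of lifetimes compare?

A rotor in culture reaches cells within minutes, whereas an injected one first circulates, binds plasma proteins and crosses vessel walls. Dye left in blood or stroma could have a different lifetime, but outlining tumour cells excludes most of it. Once in the same cellular environment at the same temperature, the molecule retains no memory of its route.

During imaging, the cell's own NAD(P)H and flavins also emit into the broad detection window. Roughly a fifth of the photons coming from these sources could noticeably bias a single-exponential fit. However, they are weakly excited emitters at 800 nm compared with a bright BODIPY, and 5 mg/kg is roughly 10 μmol/kg, so adequately labelled cells should be dominated by dye. Collagen's second harmonic, at 400 nm, falls below the window. An uninjected tumour imaged at the same settings would confirm the margin.

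Seven seconds of scanning at 12 mW is unlikely to heat or damage cells enough to change their viscosity.

The two sets of lifetimes should therefore agree within experimental scatter and convert to about the same viscosity, with the tumour values probably somewhat noisier.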